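When the portion of a system under observation changes, the system itself can appear to have changed.

Researchers who label a young minipig's brain may reopen the skull months later and find the outermost labels missing. The skull has remodelled and the brain has tilted, so the opening frames different tissue. Labels hidden under bone look like labels that failed.

In fly wing tissue, slow-growing mutant cells cover more area in females than in males, for unknown reasons. A treatment group that happens to be rich in females can therefore seem rescued. In one case the location shifts, and in the other the membership, but neither compares like with like.

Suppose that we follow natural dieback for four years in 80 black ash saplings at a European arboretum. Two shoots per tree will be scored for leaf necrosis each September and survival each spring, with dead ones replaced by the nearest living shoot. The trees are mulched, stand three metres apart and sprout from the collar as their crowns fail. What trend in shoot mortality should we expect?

The tags, like the skull opening, will gradually frame something new, as they move from branches to sprouts. Like the female larvae, the sprouts will pull the average toward their own value.

Which way they pull must be learned by observation. In common ash, very vigorous shoots with more than 20 leaves, typically collar sprouts, can suffer much less necrosis and death than ordinary shoots. The evidence is limited and the reason unknown. If black ash behaves similarly, recorded mortality could level off or fall while the trees decline, suggesting a false recovery.

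Replace dead shoots only with ordinary branch shoots, and note when a tree has none left. Follow sprouts separately, recording origin and leaf count throughout. To test the suspicion, compare the classes within each year, starting with a 20-leaf cutoff, and calculate the trend both with and without the vigorous shoots.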